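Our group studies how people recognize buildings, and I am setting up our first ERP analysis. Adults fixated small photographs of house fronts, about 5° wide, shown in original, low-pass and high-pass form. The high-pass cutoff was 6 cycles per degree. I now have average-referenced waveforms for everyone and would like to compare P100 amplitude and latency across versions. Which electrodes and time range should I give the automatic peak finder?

Start from PO7 and PO8 for all versions. With small faces at fixation, high-pass filtering can make the deflection negative at the customary O1, Oz and O2 sites. A peak finder may then report an endpoint or a rebound. Fine detail is the probable cause, so your houses could behave similarly. However, the evidence is inconsistent even for faces, and you need to check whether it carries over.

Plot each version's grand average at those five electrodes, alongside topographies near 100 ms. Keep the versions apart, because two positive responses can swamp one negative response. Use only electrodes with a positive-going peak for every version. O1 and O2 may pass.

Give all versions the same range, initially 60 to 140 ms, running later if any peak needs room. Labs disagree about the direction of high-pass changes in both timing and size, so build in neither.

Extract the highest local maximum for each person, version and electrode. Mark absent peaks, verify that picks precede the N170, and test filtering and hemisphere as within-participant factors.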